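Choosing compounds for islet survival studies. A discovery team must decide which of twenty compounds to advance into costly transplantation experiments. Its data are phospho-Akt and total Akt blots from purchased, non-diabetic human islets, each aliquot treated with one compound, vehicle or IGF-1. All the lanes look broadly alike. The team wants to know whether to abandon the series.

Shipped human islets are often IGF-1 resistant, partly because chronic mTOR/S6K1 feedback inhibits IRS proteins. Uniform blots therefore cannot justify rejection. First establish a responsive control by combining 100 ng/mL IGF-1 with mTOR-damping MSDC-0160 (pilot 10, 20 and 50 µM) for 90 minutes. Phospho-Akt/total Akt should surpass vehicle and ligand alone at Thr308 and Ser473. Then retest every compound with and without IGF-1 before ranking, since useful sensitizers can look inert alone. Evidence remains limited and varies by laboratory, so verify both the resistance and its reversal locally.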